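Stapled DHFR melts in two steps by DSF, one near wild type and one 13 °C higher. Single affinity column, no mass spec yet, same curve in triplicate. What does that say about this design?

Most likely the design works, adding about 13 °C, but only part of your protein is stapled. The lower transition would be open protein, either because closure is incomplete or because the reactive residue is missing or blocked. An affinity column would not separate these forms, and triplicates only show that the mixture melts reproducibly.

The other serious candidate is bound ligand, since DHFR can carry folates or NADPH through one column, and partial occupancy can give a shift this large. Run wild type and the variant with saturating methotrexate or NADPH. If the steps merge, suspect ligand, whereas two persisting steps favour a stapling mixture. Genuine two-stage unfolding or a contaminant is less likely, and a gel will reveal the latter, along with any crosslinked oligomers. If you see oligomers and used chloroacetamido-, acrylamido- or vinylsulfonamido-Phe, His tagging with nickel purification may be responsible, so retest the design untagged and purified by ion exchange.

Assuming a cysteine-based staple, incubate an aliquot overnight at pH 8 to 8.5 and 25 °C without thiols, then repeat the DSF. Growth of the upper transition means it just needed longer. If nothing changes, get an intact mass to look for misincorporation or a glutathione adduct. An addition staple is mass neutral, so proving closure takes thiol labelling or peptide mapping.

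You may also be able to enrich the stable form by heating for ten minutes between the two transitions and spinning out the precipitate. Check activity afterwards, and don't read the step heights as percent stapled, because dye responses can differ.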